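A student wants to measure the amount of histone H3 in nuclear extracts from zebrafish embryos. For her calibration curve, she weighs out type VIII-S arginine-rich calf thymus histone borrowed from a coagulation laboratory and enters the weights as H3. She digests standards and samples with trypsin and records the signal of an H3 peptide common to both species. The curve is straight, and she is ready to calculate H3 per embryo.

A quick calculation would overstate the H3 in every embryo, possibly many times over, because it counts the whole weight of the standard as one protein.

**Question 1. Why is the straight calibration curve misleading?**

A mixture dilutes just as linearly as a pure protein. Despite its traditional association with H3, type VIII-S should be expected to consist largely of H4 and H2 variants. Its name refers to arginine content, which is also high in H4, and the core histones tend to be isolated together. If H3 makes up a mass fraction f, her results are inflated by 1/f. A hypothetical f of 0.2 would make them five times too large.

**Question 2. What should she do instead?**

Above all, she should recalibrate with recombinant or individually purified H3. She may keep the borrowed powder as a general reference, measured out by mass and listed as mixed core histones with its lot number.

To characterize it, she should survey all its histones by LC-MS/MS, combine variants by family, and avoid counting shared peptides twice. Scant H3 is expected and does not imply poor digestion. Because short tryptic H3 peptides can be underrepresented, she should confirm the proportions by quantitative immunoblot or 15% SDS-PAGE against pure standards.

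She can then calculate µM as mass fraction × total mg/L ÷ kDa, taking H3 as 15.3, H4 as 11.3, and H2A or H2B as roughly 14. Her measurements take priority over the expected composition, which has support from just one laboratory and may not hold for every supplier.

**Question 3. Could the lenders confirm the powder's identity with a clotting test?**

No, they could not. Type VIII-S may make fibrin fibers thicker or thinner, and may cloud a clot about as much as the H1-rich fraction or much less. Matched clots with and without the powder show only how it behaves in their assay. Even then, they would need electron microscopy to link extra cloudiness to fiber width.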